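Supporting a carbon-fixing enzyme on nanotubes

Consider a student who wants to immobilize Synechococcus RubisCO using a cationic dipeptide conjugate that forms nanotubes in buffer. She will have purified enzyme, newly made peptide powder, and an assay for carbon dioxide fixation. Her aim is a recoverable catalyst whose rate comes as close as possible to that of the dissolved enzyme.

Order of addition matters greatly here. Some conjugates of this family inhibit bacterial RubisCO before they assemble, yet have little apparent effect as isolated nanotubes. Mixing everything at once consequently gives low activity that varies among batches.

The standard preparation begins with peptide alone, at 10–20 mM in 50 mM Bicine-NaOH and 10 mM magnesium chloride, pH 8.0. After 15 seconds of sonication and 64–72 hours at room temperature, the tubes are sedimented (418,000 g, one hour, 4 °C) and transferred to fresh buffer. About 0.8 mg/mL scaffold then receives up to 1 mg/mL enzyme for 16–20 hours at 4 °C before a final spin and resuspension. Roughly half to four-fifths of the activity survives.

The reason for the inhibition is less certain than the effect. Free peptide monomer is the likeliest agent, but trifluoroacetic acid remaining from synthesis and purification could be responsible. Both would leave with the supernatant, so successful isolation cannot distinguish them. For the same reason, the student need not resolve the question, and should isolate her tubes before loading in either case.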